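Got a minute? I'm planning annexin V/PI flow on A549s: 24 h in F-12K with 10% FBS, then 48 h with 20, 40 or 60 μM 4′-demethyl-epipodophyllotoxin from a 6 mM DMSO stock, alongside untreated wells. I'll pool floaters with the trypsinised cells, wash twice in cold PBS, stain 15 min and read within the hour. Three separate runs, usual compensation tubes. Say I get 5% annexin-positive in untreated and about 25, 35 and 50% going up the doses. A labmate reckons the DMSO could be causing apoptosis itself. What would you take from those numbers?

The first step is to work out how much solvent the cells receive. From a 6 mM stock, 20, 40 and 60 μM correspond to 0.33, 0.67 and 1.0% DMSO. The untreated wells have none, so solvent rises in step with drug, and the design does not formally separate the two.

What matters next is size. To explain the results, DMSO would have to add 20 percentage points of annexin-positive cells at 0.33% and 45 points at 1%. A549 cells in 10% serum are fairly tolerant of it. Over 48 hours, 0.33% should do very little, while 1% may slow growth and add, as a rough estimate, a few points of death. Extensive apoptosis generally takes several percent DMSO. By contrast, this compound belongs to a strongly cytotoxic family acting on tubulin or topoisomerase II, and substantial death at tens of micromolar is expected. The lowest dose is especially telling, since positivity has already risen fivefold where the solvent should be nearly inert.

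Harvesting could also create annexin-positive cells through membrane damage. However, the untreated cells go through the same trypsinisation and washes and read only 5%, so that background is small. Pooling the floaters avoids selectively discarding the dying cells.

The numbers therefore support dose-dependent, drug-induced cell death consistent with apoptosis, at about 20, 30 and 45 percentage points above background. DMSO might contribute slightly at the top dose, but is very unlikely to account for the trend. Adding a 1% DMSO well to each run would put a number on that contribution, and it should read close to untreated. The annexin-positive, PI-negative fraction is best reported separately, since it is the more specific sign of apoptosis, whereas double-positive cells may be late apoptotic or necrotic.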